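When you track intravenous ⁸⁹Zr-oxine-labeled cells by PET in mice, radiometal escapes, circulates and settles in bone, so scanning alone overestimates bone homing and persistence. With mesenchymal stem cells (MSCs), expect strong false knee and spine signal within days. Deferoxamine removes nearly all of it by about three days and cuts total blood signal about sixfold, bringing it roughly in line with donor DNA counts.

The excess is largely metal that is no longer inside the transplanted cells. It may come from dying cells or leak from living ones, and chelation helps either way.

For ⁸⁹Zr, give deferoxamine at 50 mg/kg intramuscularly. It does little in the first four hours, but by three days it cuts knee uptake of free ⁸⁹Zr to about a sixth, whereas oral deferiprone or deferasirox only halves it. One workable schedule is a dose 30 minutes before injection, then three doses daily. For ⁶⁸Ga, give deferiprone at 26 mg/kg by gavage, which clears more free gallium than the other two, though not all. Chelation also lowers bone signal from marrow cells labeled with either metal.

In culture, brief chelator exposure does not strip live MSCs, but whether days of it strip or harm cells is not established. So first culture your labeled cells with and without chelator for the planned tracking period, measuring viability and radioactivity in cells and medium. If chelator reduces retention or viability, try a lower exposure or confirm tissue cell numbers by donor-specific qPCR. For other cell types or labels, also run a pilot with and without chelator before adopting it.

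Inject free radiometal with and without chelator to test clearance, but do not treat what remains as your cells' background. Count marrow separately from bone at necropsy. Confirm apparent homing with an independent cell count, since dead cells with intact membranes can retain label too. Validate blood curves against qPCR, converted as percent injected dose per gram = 100 × cells per gram ÷ cells injected. Compare areas under the curves, because correlation can be excellent despite a severalfold error.

Scanning without chelator is adequate for following ⁸⁹Zr-labeled MSCs as they lodge in and clear from the lungs. Counting cells by qPCR or flow cytometry needs no chelator either.

Whenever bone uptake or blood kinetics matters, keep an unchelated comparison group and give the main group the matching chelator throughout imaging: deferoxamine for ⁸⁹Zr, deferiprone for ⁶⁸Ga.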